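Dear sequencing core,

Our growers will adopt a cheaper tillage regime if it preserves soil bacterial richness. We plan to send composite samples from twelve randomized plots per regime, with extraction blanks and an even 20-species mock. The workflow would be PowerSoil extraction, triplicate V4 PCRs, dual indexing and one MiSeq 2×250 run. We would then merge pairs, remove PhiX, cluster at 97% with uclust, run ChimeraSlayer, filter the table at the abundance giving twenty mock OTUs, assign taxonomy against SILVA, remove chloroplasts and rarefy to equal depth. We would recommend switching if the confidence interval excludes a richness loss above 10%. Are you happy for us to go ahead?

Thank you for setting out the workflow. Most soil richness lies in rare taxa, so what matters is whether they survive to the final count.

PowerSoil will miss some tough cells and V4 primers will miss some lineages, but those biases should be broadly shared between regimes. DNA from dead cells could blur a very recent loss, though less so under established treatments. Your blanks address reagent contamination, the reads overlap well enough to merge reliably, and removing chloroplasts before rarefying prevents plant residue from distorting bacterial depth.

The abundance filter is more troubling. Each mock species makes up about 5% of its community, and uclust and ChimeraSlayer will leave some errors and chimeras derived from those abundant templates. Raising the cutoff until twenty OTUs remain costs the mock nothing, because it has no rare members. In soil, that cutoff could discard most real taxa. As a rough illustration, a 0.1% threshold at 50,000 reads removes everything below fifty reads, where most soil OTUs would sit. The mock cannot reveal that loss, and rarefying afterwards cannot reverse it.

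Applying the same filter to both regimes does not protect the comparison. The cheaper regime could lose many rare taxa while keeping its common ones, giving nearly identical filtered counts and a narrow interval that excludes a 10% loss. The error could therefore lead directly to a recommendation to switch.

I am fairly confident this risk is serious, so please send the samples but make two analysis changes. First, replace uclust and the mock-derived cutoff with error-model denoising, such as DADA2 with pooled samples, keeping the mock as an accuracy check. Second, recommend switching only if the interval excludes a 10% loss and the richness ratio between regimes stabilizes as rarefaction depth increases. If it is still drifting at full depth, treat the result as inconclusive.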